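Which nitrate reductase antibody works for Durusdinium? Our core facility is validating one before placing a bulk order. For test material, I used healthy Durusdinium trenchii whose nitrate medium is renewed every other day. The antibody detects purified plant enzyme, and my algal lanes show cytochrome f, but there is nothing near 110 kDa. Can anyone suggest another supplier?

Renewing the medium every other day means your cells have probably never run short of nitrogen. Replete Symbiodiniaceae can assimilate nitrate while showing little or no nitrate reductase, so the antibody has not had a fair test.

Make an induced extract before switching suppliers. Save some replete cells, then put at least three exponentially growing cultures in nitrogen-free medium for four days. Sample them, and divide each into portions receiving 500 μM nitrate, 500 μM ammonium or no nitrogen. Illuminate at about 150 μmol photons per square metre per second, collect after three and six hours, and extract straight away. You are looking for a band near 110 kDa that rises reproducibly with nitrate.

This schedule comes from Symbiodinium and Breviolum, so try several starvation and collection times for Durusdinium. If a band appears, confirm it by peptide competition or mass spectrometry and keep that extract as your positive control. If only the plant enzyme shows up, check induction and extraction, and then consider poor antibody recognition.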